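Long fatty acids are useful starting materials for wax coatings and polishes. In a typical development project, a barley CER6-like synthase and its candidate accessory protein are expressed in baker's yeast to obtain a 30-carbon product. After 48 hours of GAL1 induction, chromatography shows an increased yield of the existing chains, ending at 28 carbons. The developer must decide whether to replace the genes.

Change the expression regime before changing the genes. Galactose induction can raise yield while concealing a pair's ability to extend chains. Express both genes from the constitutive GPD promoter on high-copy plasmids in a wild-type diploid, and grow it in selective glucose medium for 72 hours at 30°C. Look for a longer product absent from empty-vector and both single-gene controls, checking sensitivity with standards. This recommendation rests on maize proteins, so test barley under both regimes and in a second diploid before accepting any upper limit.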